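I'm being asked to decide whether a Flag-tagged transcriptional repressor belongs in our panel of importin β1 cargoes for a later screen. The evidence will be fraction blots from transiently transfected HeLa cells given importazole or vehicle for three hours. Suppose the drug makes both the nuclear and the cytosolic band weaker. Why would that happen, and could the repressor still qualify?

Both bands can fade under these conditions, even with import impaired. Why the cytosolic one fades is unknown. Transcription factors needed by the plasmid might be shut out of the nucleus, or heavily transfected cells might die. I'll request a non-nuclear Flag control and whole-lysate blots of both proteins, since labs' findings are mixed and the control needn't behave like my repressor. If their totals drop alike, I'll admit the repressor only when its proportional nuclear loss reproducibly exceeds its cytosolic loss and the control has no similar nuclear decline.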